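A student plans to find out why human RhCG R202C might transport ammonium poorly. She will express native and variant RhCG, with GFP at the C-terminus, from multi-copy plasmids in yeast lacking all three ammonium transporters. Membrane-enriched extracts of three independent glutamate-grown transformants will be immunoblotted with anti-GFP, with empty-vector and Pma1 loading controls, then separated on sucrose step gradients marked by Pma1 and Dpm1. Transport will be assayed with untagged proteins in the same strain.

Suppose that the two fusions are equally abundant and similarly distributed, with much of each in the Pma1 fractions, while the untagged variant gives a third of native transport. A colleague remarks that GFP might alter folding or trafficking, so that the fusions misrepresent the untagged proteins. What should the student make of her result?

Your colleague's concern is reasonable, because you measure abundance and location on one pair of proteins and activity on another. To mislead you, though, GFP would have to do something quite specific. An effect shared by both fusions would leave the comparison intact. The tag would need to hide a roughly threefold shortage of the variant at the surface, either by rescuing it selectively or by dragging native RhCG down to the same level.

Neither seems likely here. The GFP sits at the end of the cytoplasmic tail, well away from residue 202, and it is hard for a separately folding domain there to repair a misfolded membrane core. It could slow turnover somewhat, but membrane protein fusions generally remain subject to quality control. If it seriously disrupted folding or export, you would expect both fusions to collect with Dpm1, whereas much of each travels with Pma1.

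The other thing to weigh is the resolution of the gradients. Multi-copy expression can leave protein in internal membranes, and step gradients separate these imperfectly, so a modest difference in surface delivery could escape you. Provided that Pma1 and Dpm1 resolve well, however, losing two thirds of a substantial plasma membrane pool should visibly change the profile or the total signal.

I would therefore take the result at face value. R202C most likely accumulates and reaches the plasma membrane about normally, but transports less ammonium per molecule, at roughly a third of the native rate under your assay conditions. State that abundance and localization were measured with GFP fusions, and leave open whether the defect lies in substrate recruitment, conduction or local structure. Running the fusions through the transport assay would be an easy way to link the two data sets, and I would expect a similar deficit, but your interpretation is reasonable as it stands.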